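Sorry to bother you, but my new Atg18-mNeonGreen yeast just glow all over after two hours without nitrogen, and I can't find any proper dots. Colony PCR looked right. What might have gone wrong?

Quite possibly nothing has gone wrong. Much of Atg18 is cytosolic, and its pools on the vacuole rim, endosomes and autophagosome formation site are easily lost in the glow. Expect only a few faint dots at best.

Try imaging first. Take log-phase cells, wash twice, and look live after 30 to 60 minutes in SD-N, mounted in that medium with 2% glucose. Use a 100x oil objective and 0.3 µm z-steps, and inspect single slices. Include the untagged parent at identical settings, since equal glow there means autofluorescence, and ignore very bright cells, which are often dead. A handy check is 0.9 M NaCl for five to ten minutes, which should draw Atg18 onto vacuole membranes.

If the signal stays uniform, suspect the fusion, because colony PCR misses small mutations and cleavage. Sequence the gene and junctions, check two more transformants, and blot for mNeonGreen. You want roughly 82 kDa, whereas 27 kDa means free fluorophore. If you used a strong promoter, return to the native one, since excess protein hides the dots.

An intact fusion may still work poorly, so compare Ape1 maturation with the parent and an atg18 deletion. If only the parent matures it, retag with a longer flexible linker or at the other end. If you simply need countable autophagy dots, tagged Atg8 or Atg2 is easier.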